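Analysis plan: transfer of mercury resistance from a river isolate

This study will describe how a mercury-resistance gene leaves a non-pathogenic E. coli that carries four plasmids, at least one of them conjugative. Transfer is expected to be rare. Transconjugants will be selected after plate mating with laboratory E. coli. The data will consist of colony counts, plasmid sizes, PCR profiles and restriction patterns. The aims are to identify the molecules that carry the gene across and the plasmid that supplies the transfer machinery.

The main comparison will be product type across recipients. A single recipient could make one route appear to be the only one, because different strains can yield different main products. This is known from plate matings of one Salmonella IncA/C–IncX1 donor. Agreement between laboratories is incomplete, so the effect will be checked for this isolate.

1. Four independent donor cultures will each be divided among several recipient strains, giving four matings per strain. Shared species or recA status will not be grounds for treating strains as equivalent.

2. Colonies drawn from across the matings will be classified by plasmid size and by PCR for the gene and replicons. The classes will be apparent fusion, helper carrying the gene, original replicon without helper, and other.

3. Counts will be tabulated by recipient and culture together. Siblings or an early rearrangement in one culture could imitate a strain preference, so recurrence across cultures will count for more than abundance on one plate.

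4. Representatives will be transformed into a plasmid-free laboratory host, and their restriction patterns compared with those of all four original plasmids.

5. Each representative will be mated onward into a common recipient and its original recipient, because entry may be efficient in only one. Most products joined to a helper are expected to transfer much more frequently than the gene did initially.

6. From the same host, the original plasmid will be tested alone, with the suspected helper, and with a transfer-defective helper. Transfer solely with the working helper will establish dependence. Arrival of a lone replicon will not count as self-transfer. Products greatly exceeding the unjoined pair will be read as pointing to rare rearrangement followed by efficient conjugation.

Clustering by culture will trigger further independent matings. Agreement among recipients will support a conclusion about those strains only. Clustering by recipient will mean retaining the panel and reporting each strain separately, with no proportion offered as a rate in the river.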